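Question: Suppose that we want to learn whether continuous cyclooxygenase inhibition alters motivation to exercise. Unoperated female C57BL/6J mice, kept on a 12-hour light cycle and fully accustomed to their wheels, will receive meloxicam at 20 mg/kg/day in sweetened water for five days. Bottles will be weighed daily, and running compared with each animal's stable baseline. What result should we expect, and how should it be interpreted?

Model answer: A training effect is unlikely to distort the comparison, because running has already stabilised. The weaker assumption is that a voluntary behaviour with a daily rhythm can deliver a constant exposure. Any substance that is taken in during one part of the day and eliminated quickly will swing between peaks and troughs. The same daily amount can then be excessive at some hours and insufficient at others.

Here the rhythm is nocturnal drinking, and the half-life is about 2.3 hours. Without further intake, the fraction left after six hours is 0.5^(6 ÷ 2.3), or 16%. This arithmetic cannot predict behaviour, but the regimen is known to be associated with a temporary fall in running of up to about half. We should expect such a dip, and could wrongly credit it to steady inhibition acting on motivation, when the mice may simply be unwell.

Meloxicam in water does not give continuous exposure at therapeutic levels, even when consumption is on target. Plasma levels are high after the night and usually drop below the estimated range of 390–911 ng/mL later in the day. Five days at this dose can also inflame the stomach and intestine and make females seriously ill. The experiment should be redesigned with a veterinarian around another drug or route, with carprofen as one candidate. Before interpreting running, verify plasma levels at the ends of both lighting phases and examine the gut histologically.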